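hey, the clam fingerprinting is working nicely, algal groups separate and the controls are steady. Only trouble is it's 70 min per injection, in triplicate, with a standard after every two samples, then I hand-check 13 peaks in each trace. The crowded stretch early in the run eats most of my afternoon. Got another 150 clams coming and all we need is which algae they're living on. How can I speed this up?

Stop hand-checking all 13 peaks. For algal fingerprinting you only need the essentials, usually threonine, valine, leucine, isoleucine and phenylalanine (and lysine if you measure it), plus your internal standard. Some sit in that crowded stretch, but keep isoleucine even if it's fiddly, since diatoms and prasinophytes can overlap without it. Other groups may depend on other peaks, so before dropping any essential, recentre and rerun your classification without it. Drop it only if clam assignments hold and every pair of algal groups still separates in cross-validation, as overall accuracy can hide one merged pair.

Then I would make these changes:

- Automate integration with fixed retention windows and background rules, inspecting only traces flagged for odd amplitude, width or retention time. Check it against 20 traces you've already done by hand.
- Reanalyse your old data using only the first injection. If the conclusions hold, inject once and duplicate every fifth clam. Otherwise, use duplicates throughout.
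- Run a standard every five clams, after confirming that thinning the standards in old sequences barely changes corrected values.

Assuming single standard injections, that takes you from roughly 610 instrument hours to 245, or 385 with duplicates. Keep spare derivative frozen for reruns, and retain your control in every batch.

Leave the early temperature ramp alone, since speeding it up will worsen the crowding, though you can ramp quickly to bake-out after your last useful peak. If you only need site averages, pooling equal amounts of tissue from three to five clams, with several pools per site, saves even more, at the cost of individual variation.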